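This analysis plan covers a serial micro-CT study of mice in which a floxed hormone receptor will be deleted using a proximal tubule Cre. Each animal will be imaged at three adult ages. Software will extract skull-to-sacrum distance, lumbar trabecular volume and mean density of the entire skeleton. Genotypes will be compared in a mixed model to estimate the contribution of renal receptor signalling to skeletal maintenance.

All three endpoints involve vertebrae, so spinal assessment will precede modelling. A limb sample is insufficient: with floxed Fgfr1, one γGT-Cre line is negative in long bone but shows a spinal excision signal, supported by little evidence. Its knockouts often have tail and vertebral malformations of undetermined cause. Extension to other genes or drivers is not established and will be checked here.

Kidney, spine and long bone will undergo separate excision PCR in several Cre-positive flox/+ mice and Cre-negative controls, so that inherited excision cannot mimic a positive result. All tails will be inspected, and every spine will be reviewed radiographically for wedging and fusion before automated extraction. Malformation rates will be reported by genotype, including Cre-only controls. Limb endpoints will be added and reported separately with mineral and hormone measurements.

If spines are negative and normally formed, modelling will proceed, noting that bulk PCR may miss rare recombined cells. Otherwise, all three original endpoints will be reported as potentially confounded, and renal attribution will be deferred while an independent, spine-negative proximal driver is tried.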